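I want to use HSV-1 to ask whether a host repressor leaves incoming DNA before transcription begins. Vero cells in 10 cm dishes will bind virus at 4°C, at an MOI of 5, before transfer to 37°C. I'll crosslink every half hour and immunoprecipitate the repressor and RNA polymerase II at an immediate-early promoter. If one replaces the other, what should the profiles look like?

You hope to read a sequence of individual events from a mixture whose members share only a starting signal. Wherever progress after such a signal is uneven, the mixture contains both "before" and "after" for a long time. Mutually exclusive states then appear to coexist.

Your signal is warming, and your two states are repressor-bound and polymerase-bound DNA. Under these conditions, cells begin viral expression over around three hours. I would therefore expect broad, overlapping profiles even if the exchange is instantaneous on each genome. You might conclude that polymerase works with the repressor still attached, and reject a correct hypothesis.

Getting HSV-1 into cells, or even nuclei, simultaneously does not make expression simultaneous, probably because much of the variability is nuclear. What helps most in practice is shifting to 39°C. Raising the MOI to about 20 also trims the interval between first and median onset, despite adding hardly any infected cells. Bind for one hour in the cold, wash once with cold PBS, and warm quickly, rehearsing with a dummy dish. Maintain 39°C until crosslinking, with matched mocks to check whether heat affects your repressor.

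The benefit is known mainly for a heat-responsive reporter, and genomes within one nucleus may still differ. Pilot your promoter at an MOI of 20 at both temperatures, and adopt 39°C if the exchange looks sharper.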